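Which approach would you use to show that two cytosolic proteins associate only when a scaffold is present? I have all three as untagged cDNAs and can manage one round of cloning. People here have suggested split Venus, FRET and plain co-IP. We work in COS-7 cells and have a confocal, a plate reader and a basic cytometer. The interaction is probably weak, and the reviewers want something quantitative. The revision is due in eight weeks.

I would use NanoBiT split luciferase, provided your plate reader measures luminescence. It is sensitive, quantitative and reversible, whereas split Venus traps chance encounters and co-IP washes away weak complexes.

In one cloning round, fuse LgBiT and SmBiT to both ends of each partner. Test the eight pairings, then transfect about 10 to 25 ng of each per well of a white 96-well plate with 0 to 100 ng untagged scaffold, balancing with empty vector. Read at 24 hours and report fold change across three independent experiments.

Include a noninteracting partner and ideally a binding-deficient scaffold, and blot to confirm steady partner expression. Excess scaffold may lower the signal by separating the partners, while endogenous scaffold may raise the baseline.

Without luminescence, use acceptor-photobleaching FRET on your confocal. Give the scaffold plasmid its own spectrally separate reporter and select cells showing all three colors, since cells expressing both partners may not express the scaffold.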